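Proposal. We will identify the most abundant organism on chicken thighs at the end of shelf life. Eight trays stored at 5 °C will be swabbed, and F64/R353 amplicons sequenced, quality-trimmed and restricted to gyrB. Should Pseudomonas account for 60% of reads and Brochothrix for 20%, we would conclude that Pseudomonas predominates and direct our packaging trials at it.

Review. The proposal draws a boundary around what will be counted, then makes a claim about everything. If much of one contributor's output falls outside that boundary, it will look scarce however carefully the inside is measured. Adrenal tumour cultures offer a parallel: organoids form beyond the gel dome in which the cells were plated, so inspecting only the dome understates the yield.

Your boundary is gyrB, and outside it lies parE, a paralogue amplified by the same primers. About 80% of Brochothrix reads are parE, whereas Pseudomonas produces only gyrB. Your 60 to 20 would therefore correspond to about 60 to 100 before filtering. That result could not establish Pseudomonas dominance, and the trials might target the lesser population.

Please count both genes. Assemble gyrB and parE references from multiple genomes of each expected species and assign reads against them jointly. Express abundance as a species' gyrB plus parE reads over all such reads in the sample, with no halving. Even pooled counts can miss much of the Brochothrix seen by 16S, so confirm the leading organisms by species-specific qPCR before choosing a target.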